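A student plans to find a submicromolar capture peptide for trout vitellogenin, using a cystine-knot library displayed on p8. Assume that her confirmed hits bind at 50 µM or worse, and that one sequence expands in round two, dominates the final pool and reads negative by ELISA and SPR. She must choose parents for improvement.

**Why not simply use the positives?**
A dominant clone that fails screening can yield submicromolar descendants. This is known from a lone case with another target, which makes hers worth testing.

**Which test decides?**
She pans equal amounts of candidate and unmodified scaffold phage, with and without vitellogenin, and titers without amplification. Passing requires target-dependent recovery above the scaffold's.

**What follows a pass?**
She matures both it and her best confirmed hit, varying untouched loops on p8 before transferring to p3, then chooses among folded synthetic descendants by SPR.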